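Dear colleague,

To measure how active a gene's promoter is, botanists use bacteria to carry a reporter into cotton seedlings. For unknown reasons, some strains give more signal. Those strains also provoke more wound-responsive transcription, so apparently normal activity may partly reflect infection. Setting up a measurement can change the living thing measured, which brings me to your plan.

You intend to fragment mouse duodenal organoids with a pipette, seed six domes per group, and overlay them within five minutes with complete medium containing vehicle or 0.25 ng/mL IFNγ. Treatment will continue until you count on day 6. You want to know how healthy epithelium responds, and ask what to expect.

Your tissue, too, enters the test freshly harmed, and harmed tissue can behave unlike its resting self. Your pipette stands where the bacteria did, though the molecular pathways needn't match. Expect fewer organoids with IFNγ, and a temptation to conclude, wrongly, that healthy epithelium can't tolerate it.

The botanist can choose a gentler strain. You must break your organoids, so separate the breaking from the dosing. The loss caused by immediate addition disappears when the same dose comes 90 minutes later. Leave all wells in plain medium at least that long, or a day for margin, and count before treating. Please also shorten exposure to about four days, as five can deplete the stem cells.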